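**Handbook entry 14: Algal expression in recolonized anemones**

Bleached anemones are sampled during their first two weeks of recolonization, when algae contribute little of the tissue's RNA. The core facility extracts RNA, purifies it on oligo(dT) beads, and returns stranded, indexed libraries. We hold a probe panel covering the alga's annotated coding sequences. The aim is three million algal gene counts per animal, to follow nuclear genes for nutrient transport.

Coding probes can disappoint when a scarce eukaryote is captured from total RNA, because lingering rRNA may leave just 20-30% of its mapped reads countable. Our libraries are already poly(A)-selected by the oligo(dT) step, so follow the normal procedure.

1. **Capture the libraries as supplied.** Most rRNA was removed before they were built, so rebuilding would gain nothing.
2. **Count against the annotation used for the panel.** Genes without probes are mostly lost. Omit any gene model that overlaps rRNA, since its counts are unreliable.
3. **Divide the count goal by the product of the algal-mapped and coding fractions.** Begin with 0.45 for coding, as the algae are sparse. If 40% of reads are algal, order about 17 million plus a margin for duplicates.
4. **Run the least colonized animal first.** Capture yields are inconsistent between laboratories, so verify both fractions. Align to anemone and alga together, retaining multimappers so that any rRNA stays visible.
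5. **Sequence the rest and subsample the reads.** A plateau in detected genes indicates adequate depth.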